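How can something real fail the test meant to find it? Cells engineered to make CRY1, a repressor that inhibits its own production, can end up with less total protein yet stronger repression, possibly through feedback. Keep only the clones with extra protein, and you throw away successes.

Or take fishing boats, whose trips are separated whenever they report a position in port. Sometimes the transmitter is quiet throughout the stop, and two voyages become one. The mechanisms differ, but each test insists on a sign that true cases needn't show.

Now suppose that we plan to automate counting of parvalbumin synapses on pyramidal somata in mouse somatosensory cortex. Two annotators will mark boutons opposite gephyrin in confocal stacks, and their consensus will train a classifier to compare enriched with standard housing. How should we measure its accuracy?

Held-out annotations won't be enough. Gephyrin is our extra protein, our report from port, and synapses without it will be labelled as negatives. The classifier could score perfectly by learning that mistake, then report a scaffold change as new synapses.

You see, around 20–35% of inhibitory synapses on these somata can show no gephyrin, so demanding it undercounts and favours big terminals. Results vary among labs, so check your tissue. Build training and test labels from parvalbumin, VGAT and GABA-A receptor α1 between bouton and soma, and verify a subset by electron microscopy. Annotate gephyrin separately, and report sensitivity for synapses with and without it.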